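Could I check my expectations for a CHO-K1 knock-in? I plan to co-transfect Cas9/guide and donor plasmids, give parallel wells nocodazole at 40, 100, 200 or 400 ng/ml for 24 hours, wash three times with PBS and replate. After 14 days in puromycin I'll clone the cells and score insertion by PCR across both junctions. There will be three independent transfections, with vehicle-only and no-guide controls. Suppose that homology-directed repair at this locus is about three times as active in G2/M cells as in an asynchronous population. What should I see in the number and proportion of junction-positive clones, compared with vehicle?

I'd expect fewer junction-positive clones than with vehicle, especially at the higher doses. Their proportion among survivors might rise, but I wouldn't count on threefold.

That gain assumes the cells pause, repair and then resume dividing, so I have to ask whether they can recover from 24 hours in nocodazole. CHO-K1 cells cycle in roughly 14 to 20 hours, so many would spend over half the treatment stuck in mitosis. They are prone to slipping out without dividing, becoming polyploid or dying, and washing won't undo that. Might 40 ng/ml escape? It could be gentler, but may also arrest less completely. The cells also accumulate in prometaphase, when repair is largely suppressed, so G2 activity overstates the likely benefit. Your washes could discard the loosely attached mitotic cells too, unless you spin them down.

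I'd first compare 4, 8, 12 and 24 hours, measuring DNA content and colony formation after release. Then use an exposure they recover from, report positive clones per cell transfected alongside the percentage, and check their ploidy.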